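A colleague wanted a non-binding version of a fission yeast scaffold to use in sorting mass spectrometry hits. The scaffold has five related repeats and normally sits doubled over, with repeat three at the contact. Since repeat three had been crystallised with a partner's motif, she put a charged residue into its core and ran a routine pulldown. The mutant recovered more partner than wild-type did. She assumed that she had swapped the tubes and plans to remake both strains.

Confirm the strains by sequencing before remaking them, because the labels may be right. Unfolding repeat three could unlatch the scaffold, exposing other repeats that more than replace the damaged site. She treated wild-type as maximal binding, although a closed protein may show very little. She should repeat the pulldown with partner lacking its motif, which should remove the gain, and test the repeats as separate fragments. Binding by other repeats would add sites without contradicting the crystal. Opening would still need testing with an independent activating mutation, alone and combined with hers. Meanwhile, this mutant cannot serve as a non-binder.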